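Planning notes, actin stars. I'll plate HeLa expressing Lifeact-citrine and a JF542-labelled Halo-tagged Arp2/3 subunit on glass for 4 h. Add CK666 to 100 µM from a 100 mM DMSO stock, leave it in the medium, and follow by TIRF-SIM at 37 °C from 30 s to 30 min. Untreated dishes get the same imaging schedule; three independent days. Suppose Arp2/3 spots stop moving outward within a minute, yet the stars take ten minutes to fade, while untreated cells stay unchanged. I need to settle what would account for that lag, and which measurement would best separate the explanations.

CK666 stabilizes inactive Arp2/3 and blocks new branches without directly dismantling existing ones. If outward spot movement reflects nucleation-driven network growth, it can stop promptly while the assembled filaments remain.

Reading inhibitor washout of a structure as a simple decay comes largely from lamellipodia, where actin turns over in tens of seconds and depends heavily on Arp2/3 for replacement. Stars need not share either property. Their arms may contain crosslinked, long-lived bundles, or be replenished by formins and continued elongation. Either could produce a ten minute fade. Slow drug entry is a poor explanation, given the response within a minute.

The untreated dishes do not control for DMSO, but the dilution gives only 0.1%. Solvent would have to arrest the spots and dismantle the stars, which is very unlikely at that level, and a matched vehicle addition would cover it. Photobleaching is also an unlikely cause, since identically imaged controls stay unchanged.

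The reporter matters when choosing the next measurement. Lifeact exchanges on filaments within about a second or less, so its recovery after bleaching would mainly report probe binding. Subunit lifetime requires a label on actin itself.

The likeliest account is that branching stops quickly and the existing scaffold disassembles slowly. The best discriminating measurement is a pulse-chase of sparsely expressed photoactivatable actin, marked in stars about a minute after CK666 and compared with vehicle, with total star actin followed in a separate colour. If marked actin persists for minutes and fades with the star, old filaments explain the lag. If it disappears much sooner while the star remains, continuing replacement sustains the structure. Because formins incorporate tagged actin poorly, a persistent mark alongside even more persistent total actin would also point to replacement.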